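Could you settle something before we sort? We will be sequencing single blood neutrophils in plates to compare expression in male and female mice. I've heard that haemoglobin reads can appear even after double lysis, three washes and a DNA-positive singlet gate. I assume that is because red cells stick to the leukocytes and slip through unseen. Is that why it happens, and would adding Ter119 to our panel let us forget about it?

The reads do persist, potentially in around two-fifths of wells passing QC, though it's unclear how typical that figure is. Your explanation is plausible, since a red cell has no nucleus for the gate to notice, but RNA released during lysis is also possible. Ter119 exclusion hasn't been shown to solve the problem, so plan to measure it.

Score each well as the average log(normalised CPM + 1) of Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Inspect that alongside raw globin counts and their fraction, by mouse, plate and sex.

Include no-cell wells too. Comparable counts there call for cleaner handling and background correction, while clean blanks can't exclude RNA carried in the droplet. Heavy globin in only some cell wells would make Ter119 the first thing to try in the following sort.

For the comparison itself, minimal or isolated globin needs only your usual QC. If it's common and substantial, retain clear neutrophils with sufficient non-globin depth. Run the test with and without a globin covariate to learn whether adjusting matters, and confirm each sex difference in wells lacking globin before reporting it.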